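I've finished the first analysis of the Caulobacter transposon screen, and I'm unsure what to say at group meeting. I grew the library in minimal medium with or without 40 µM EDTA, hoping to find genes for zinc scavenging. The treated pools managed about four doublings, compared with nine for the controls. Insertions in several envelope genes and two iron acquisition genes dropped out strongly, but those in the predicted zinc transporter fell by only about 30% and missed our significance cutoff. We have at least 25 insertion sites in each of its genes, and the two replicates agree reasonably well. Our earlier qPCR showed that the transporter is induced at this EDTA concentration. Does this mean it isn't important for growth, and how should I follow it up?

No, it could still be important. Four doublings give little time for mutants to drop out: a 30% fall is about half a doubling lost, or roughly a 13% growth deficit. Stored zinc may also have carried them through the early divisions. The qPCR suggests that the cells sensed zinc shortage, but EDTA also binds iron and strips the cations that stabilize the envelope, and your strongest hits suggest those stresses dominated.

At group meeting, I'd say, "EDTA selected mainly for envelope integrity and iron acquisition. The zinc transporter shows a modest, nonsignificant decline that needs a direct test." Show the individual insertions, since a consistent shift across sites and genes is persuasive, and express fitness per generation to account for the unequal growth.

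Next, compare a clean deletion, its complement and the parent across an EDTA series, after pregrowth without added zinc. Include separate zinc, iron, manganese and calcium additions, remembering that zinc can also rescue indirectly by occupying EDTA. A defect in low-zinc medium without chelator, reversed by zinc, would be the cleanest evidence. If the deletion grows normally there, look for a second uptake route.

If you repeat the screen, use a gentler dose and passage both pools to about ten doublings.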